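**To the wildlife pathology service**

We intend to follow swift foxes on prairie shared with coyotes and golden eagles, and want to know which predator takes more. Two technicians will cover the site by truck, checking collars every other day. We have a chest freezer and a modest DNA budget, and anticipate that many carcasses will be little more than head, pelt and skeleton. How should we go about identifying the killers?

**Reply**

Much of each specimen will be gone before anyone examines it. When evidence is consumed, a method that demands the original injury misses real cases, and one that accepts later damage confuses the consumer with the cause. At your site, an eagle's punctures could be eaten and a passing coyote's tooth marks added, tilting the comparison towards coyotes.

I would borrow the approach used for Arctic foxes, which sometimes retain feathers in the mouth after the killing wounds have disappeared, probably from biting the eagle. The evidence is thin and its transfer to swift foxes is tentative, so compare your diagnoses with tracks and any camera images.

Start with the mouth, before the head is moved. Note whether it is shut, then inspect teeth, cheeks, tongue and throat. Photograph feathers, lift them with clean forceps, and store them dry and separately for identification.

Next, swab wound margins and skin the head, upper neck and shoulders. Talon punctures with hemorrhage identify an eagle kill. Skull punctures may occur, but their absence excludes nothing, and severed ribs can be a feeding eagle's work. Call eagle feathers in the mouth a probable kill if nothing indicates another attacker, leave feeding signs alone undetermined, and give totals with and without the probable cases.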